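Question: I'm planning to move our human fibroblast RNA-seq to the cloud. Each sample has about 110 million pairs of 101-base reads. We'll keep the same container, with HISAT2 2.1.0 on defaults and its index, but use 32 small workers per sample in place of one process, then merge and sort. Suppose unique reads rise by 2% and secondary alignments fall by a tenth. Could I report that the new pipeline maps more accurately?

Best answer: Most people would first suspect a changed software version or reference, but your container fixes both.

What does change is how much of the sample any one process gets to see. Dividing a job is harmless when every record is handled independently. When a program uses earlier records to interpret later ones, each worker decides with only part of the evidence, and merging the outputs doesn't revisit those decisions.

Here the evidence is the set of splice sites that HISAT2 collects as it aligns. You might expect fewer junctions to mean more ambiguity, but the reported ambiguity actually falls. The probable reason is that learned junctions mostly expose additional places where a read fits, and a worker that misses the second place declares the first unique. Your numbers are about what splitting alone produces, although the evidence on size is thin.

So you couldn't claim better accuracy, because chunked alignment makes some multimapped reads look unique. Run one sample in the cloud both whole and in 32 pieces. See whether the gain in unique reads is balanced by a loss of multimappers, and compare mismatch rates, which tend to rise slightly with splitting. Match unique reads by name and mate, and count those that change chromosome or position. For production, prefer a few multithreaded workers, with identical chunking across samples.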